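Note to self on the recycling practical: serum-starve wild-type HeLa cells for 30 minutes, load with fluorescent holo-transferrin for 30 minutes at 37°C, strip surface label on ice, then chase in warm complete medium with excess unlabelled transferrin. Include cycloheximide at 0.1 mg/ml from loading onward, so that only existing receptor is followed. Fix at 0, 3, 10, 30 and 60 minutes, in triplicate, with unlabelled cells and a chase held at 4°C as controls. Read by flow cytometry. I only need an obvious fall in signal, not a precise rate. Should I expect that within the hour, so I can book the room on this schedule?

Transferrin bound to its receptor enters early endosomes within minutes, gives up its iron, and returns to the surface, where apotransferrin dissociates at neutral pH. In HeLa cells, a 30-minute load fills both the fast and slow recycling routes, and the combined pool typically empties with a half-time of roughly 10 to 30 minutes. Even at the slow end, an hour covers two half-times, leaving about a quarter of the recyclable signal. The 3-minute sample may look much like the starting one, but the 30- and 60-minute samples should be well separated from it.

Cycloheximide could matter if recycling depended on continuous protein synthesis. However, total exposure is only about 90 minutes, while the receptor and the trafficking machinery last for many hours. The drug is not strictly necessary, since the fluorescent ligand already marks the pool being followed, but it should not conceal the fall. The brief starvation likewise clears bound serum transferrin without seriously stressing the cells.

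The signal could also stay high if released label were taken up again, or if much of it remained on the surface. Excess unlabelled transferrin competes against recapture, and the strip ensures that the starting fluorescence is mainly internal. Cooling pauses trafficking reversibly, and any short lag on adding warm medium would affect the earliest points. That would matter for a precise rate, but hardly for the difference across an hour.

A misleading fall is the remaining possibility. Flow cytometry measures fluorescence per cell, so losing cells during washes does not mimic recycling. The 4°C chase shows how much label disappears without membrane traffic, and the unlabelled cells establish the autofluorescence floor. Triplicates are ample for a change expected to be severalfold.

An obvious fall should therefore appear by 30 minutes, with most of the signal gone by 60. The room can be booked on the schedule as written.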